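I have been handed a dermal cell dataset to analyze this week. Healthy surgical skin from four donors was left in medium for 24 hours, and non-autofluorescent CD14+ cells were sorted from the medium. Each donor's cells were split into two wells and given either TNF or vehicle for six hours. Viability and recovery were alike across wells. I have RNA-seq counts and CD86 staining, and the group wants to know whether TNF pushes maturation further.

A rushed list of maturation genes from dermal CD14+ cells can really be a list of differences between two cell types, so I should see whether that could happen here. It happens when one sample is a tissue digest and the other has migrated. The CD1c− macrophages appear in the digest but stay behind during migration, leaving mostly CD1c+ dendritic cells in the medium. With that design, I would need CD14+CD1c+ sorts from both sources.

All of my cells came from the medium, though, and they were divided only afterward. Migration cannot have made the TNF wells different from the controls. The CD14+ gate is fine.

I will normalize the counts, test TNF against vehicle within donors, and adjust the p-values for multiple testing. Then I will see whether surface CD86 moves in the direction the transcripts suggest. Emigrants have already matured somewhat, so the additional response may be modest.

Not every lab finds the same division between migrating and resident subsets. I will request a CD1c stain on the next batch to check ours, and start the paired analysis today.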